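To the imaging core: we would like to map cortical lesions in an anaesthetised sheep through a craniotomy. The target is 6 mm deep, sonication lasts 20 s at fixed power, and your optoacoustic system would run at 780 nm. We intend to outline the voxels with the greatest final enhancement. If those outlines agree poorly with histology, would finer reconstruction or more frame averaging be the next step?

Thanks for the details. Your outline ranks tissue by one final value, which works only if the response keeps climbing with injury. Wherever a response doubles back, severe and mild exposure can end at the same level, and sharper pictures cannot separate them.

In your cortex, coagulation will increase scattering and may leave the centre poorly lit. Heated tissue nearby could overtake it, so you would outline the margin and call the core spared.

Brain at 780 nm can indeed peak and decline with the ultrasound still on, probably for that reason. We would therefore try searching the full recording for interrupted heating. Let us collect 10 s of baseline, convert to percentage change, and average within nested ellipsoidal shells about 0.5 mm thick. Since breathing and pulse can spoil curve fits, we would flag shells that rise and then fall faster than 5% per second during sonication. The outermost flagged shell brackets the boundary. That cutoff rests on very little evidence, and other facilities' findings vary, so please confirm that unsonicated cortex stays flat and calibrate it against your sections.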